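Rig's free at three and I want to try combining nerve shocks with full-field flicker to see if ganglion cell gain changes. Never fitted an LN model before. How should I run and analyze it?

Run continuous flicker and alternate 30 second blocks with and without shocks, so that drift affects both conditions equally. I'd draw intensities from a Gaussian at 30% contrast, updated at 60 Hz (30 Hz for cold-blooded retina), after five minutes of adaptation to the mean. Collect 15 to 20 minutes per condition. Use fresh noise throughout, except for an identical five second test segment ending every block.

Start with 0.2 ms biphasic pulses at twice the antidromic threshold, about once a second with jittered timing. If these do nothing, try ten pulses at 50 to 100 Hz every few seconds. Before three, check the gamma correction, save the random seed, and make sure photodiode and shock triggers are recorded alongside the spikes.

For analysis, discard the artifact and antidromic spikes, typically the first 10 to 20 ms after each shock, along with matching sham windows in control blocks. Bin spikes by frame and, leaving out the test segments, average the mean-subtracted stimulus over the 500 ms before each spike. That is your linear filter. Scale it to unit norm, convolve it with the stimulus, divide the output into about 20 equally populated bins, and plot mean firing rate for each. That is your nonlinearity. Check the model against the averaged test response, where explaining half the variance or more is respectable.

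Fit each condition separately. If the filters match in shape, use a common one and overlay the nonlinearities. Horizontal stretching means changed input gain, vertical stretching means changed output gain, and a sideways shift means changed threshold. If the filters differ, report the change in kinetics too. Bootstrap over blocks for error bars, and split the data by time since the shock, since averaging can hide a brief effect.

Firing may rise for tens of milliseconds and then fall for hundreds, so fit a sigmoid to the nonlinearity in each 100 ms window, leaving both bounds free. A lower ceiling indicates reduced gain, while a raised floor alone means extra firing unrelated to the flicker. That may partly reflect the shock changing the cell's own excitability, so don't attribute it to gap junctions without testing a blocker.

Finish with ten minutes at 10% contrast without shocks. Most cells have higher gain there, which confirms that your analysis can detect a change.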